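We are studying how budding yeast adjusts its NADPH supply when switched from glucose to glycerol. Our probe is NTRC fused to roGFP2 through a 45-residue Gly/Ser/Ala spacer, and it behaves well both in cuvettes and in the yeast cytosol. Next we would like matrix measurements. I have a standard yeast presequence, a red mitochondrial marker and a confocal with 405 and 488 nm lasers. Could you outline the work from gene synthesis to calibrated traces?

Most people would attach the presequence to the proven probe and reach for a stronger one if that failed. The flaw is that the spacer itself can prevent targeting. At 45 residues, this probe can remain cytosolic even with a presequence, whereas at 30 it can accumulate in mitochondria and responds just as well to NADPH. Make spacer length your first variable.

1. Design the lead gene to encode your presequence, then NTRC with both catalytic domains, then 30 Gly/Ser/Ala residues, and finally roGFP2.

2. Have the 45-residue form synthesized at the same time, keeping the presequence and promoter identical. Regard stronger presequences and other spacer compositions as optional experiments. Your cytosolic strain needs no change.

3. Image both strains with the red marker. Green signal should follow the mitochondrial network. An evenly lit cytosol suggests failed targeting, while a dark cell might instead have expressed little protein or degraded it. If you need proof of matrix residence, use protease protection on isolated mitochondria.

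4. Confirm that the correctly localized form still senses. Add NADPH to purified dimer, since the monomer does not respond, and perturb NADPH supply in living yeast.

5. Make an inactive partner with the same spacer by replacing all four NTRC active-site cysteines with serines. Dithiothreitol and peroxide change roGFP2 fluorescence in this mutant too, so they cannot demonstrate NADPH sensing.

6. Establish the limits of the 405/488 nm excitation ratio by fully reducing and fully oxidizing the probe inside mitochondria. Record untreated cells over the same period, as nutrient-poor imaging buffer can let the signal drift toward oxidation.

The basis for this advice is qualitative and comes from human mitochondria and plant chloroplasts. The mechanism is unknown, and length has not been separated from exact sequence. Treat 30 residues as a starting point, and let step 3 tell you whether it suits yeast.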